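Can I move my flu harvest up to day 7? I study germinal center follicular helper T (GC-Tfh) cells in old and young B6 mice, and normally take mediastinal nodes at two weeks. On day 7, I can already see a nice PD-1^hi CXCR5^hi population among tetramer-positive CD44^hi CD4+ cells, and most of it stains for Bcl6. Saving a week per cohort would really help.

Probably not, because you would be comparing an earlier stage. In flu, that population shows up ahead of GCs, which begin after day 7 and peak around day 14. Priming makes it Bcl6-positive, but only to about the level of the intermediate PD-1+ CXCR5+ cells next door. With mature GCs, cells in the identical gate are far brighter.

Reports from different labs don't all agree, so try both days in both age groups. Leave your gate boundaries alone and replace percent positive with Bcl6 mean fluorescence intensity. For each mouse, take (high gate − naive) / (intermediate gate − naive). A value around 1 fits the early stage, while peak GCs should give much more. Look at the raw intensities too, as age could affect your denominator.

Alongside that, count GC B cells and stain sections for GL7+ IgD-negative patches. Say "GC-Tfh" only if you find GCs and Bcl6 clearly beats the intermediate level. Then choose your harvest from each group's GC kinetics, or you could mistake a delay for a deficit.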